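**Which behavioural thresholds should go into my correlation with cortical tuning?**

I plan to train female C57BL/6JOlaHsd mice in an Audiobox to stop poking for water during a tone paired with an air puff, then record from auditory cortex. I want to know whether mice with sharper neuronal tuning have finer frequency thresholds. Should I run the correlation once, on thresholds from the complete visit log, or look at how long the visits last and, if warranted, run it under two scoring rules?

**Best answer**

Audiobox logs typically contain many very brief, pokeless visits, probably often not attempts to drink. Scoring them as withholding gives more false alarms, lower d′ and higher thresholds than excluding them, which could shift your correlation.

Take your second option. If durations show a distinct brief peak, set one cutoff there and exclude everything at or below it, whatever the tone or response. Compare each mouse's brief pokeless share for each tone with its pre-conditioning share. Some quick exits are probably real avoidance, so filtered thresholds aren't necessarily truer. Report thresholds and correlations both ways.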